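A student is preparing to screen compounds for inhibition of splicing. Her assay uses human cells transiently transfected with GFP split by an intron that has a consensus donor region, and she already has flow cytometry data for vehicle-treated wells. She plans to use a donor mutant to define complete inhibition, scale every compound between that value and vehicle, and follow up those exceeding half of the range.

**1. Most people would define complete inhibition with a single change at intron position one. What would that do to her screen?**

It would compress the range and make inhibition scores inflated and noisy. With consensus flanks, changing either donor base leaves a sizable fluorescent population, potentially near the parent's. Persistent U1 pairing and numerous plasmid copies are the likely reasons.

**2. What should she build?**

She should mutate both donor bases, because switching off requires two hits. One donor change combined with an altered flank, either the last exon base or intron positions three to six, is another candidate. Fractional signal loss is then (vehicle − compound) / (vehicle − double mutant).

**3. What must she verify before selecting compounds?**

She should transfect the candidates and parent with a marker, gate them identically, and require background-level GFP from her control. The rule has been checked with just one intron in two lines. She should also track intensity, because saturated percentages can conceal partial inhibition, and confirm splicing changes in RNA.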